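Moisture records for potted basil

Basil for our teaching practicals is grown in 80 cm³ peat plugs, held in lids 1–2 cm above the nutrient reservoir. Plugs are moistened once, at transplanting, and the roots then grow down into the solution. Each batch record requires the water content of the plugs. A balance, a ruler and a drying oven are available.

1. Record the gap and plug height. Peat connected to the solution approaches only 0.1 kPa of suction per centimetre of elevation, so short plugs can nearly saturate.
2. View the roots in place, because raising a plug can stick them together.
3. Score each plug as unconnected, reaching the solution by separate roots, or joined by a continuous wet bundle. This matters most, since even three clinging roots can wick enough to maintain over 70% water by volume, while unconnected plugs may fall below 30%.
4. Sample every class just after transplanting and again once established, because dry plugs can become wet after roots cross. Never guess a value for separate roots.
5. Weigh the peat, oven-dry it to constant mass and reweigh. Percent water is 100 × grams lost / 80, as a gram of water occupies 1 cm³.
6. Enter each class's frequency and moisture, since a batch mean conceals the extremes.
7. Separate a few bundles and watch for drying against undisturbed plugs. The guide values are tentative and come from chrysanthemum, so basil may differ.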